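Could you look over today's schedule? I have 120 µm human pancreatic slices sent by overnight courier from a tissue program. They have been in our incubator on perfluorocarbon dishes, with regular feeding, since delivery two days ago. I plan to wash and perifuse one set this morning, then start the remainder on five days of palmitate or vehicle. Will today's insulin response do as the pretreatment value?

Yes, go ahead this morning. A pretreatment response can be misleadingly low when slices have just been cut or, probably, just been shipped, and have not yet had about a day of well-oxygenated culture. Yours have had two days on gas-permeable dishes since delivery, so there is no reason to wait.

Preincubate and flush normally, then run low glucose, high glucose, low glucose and KCl. Divide each fraction's insulin by the basal mean, and compare the area under that curve with this donor's palmitate and vehicle results.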